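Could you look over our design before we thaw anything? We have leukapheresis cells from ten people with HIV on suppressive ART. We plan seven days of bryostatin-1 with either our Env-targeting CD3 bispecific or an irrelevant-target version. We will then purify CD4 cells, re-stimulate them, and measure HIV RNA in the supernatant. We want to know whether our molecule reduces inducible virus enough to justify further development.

Add vehicle and bryostatin-only arms for every donor. A PKC agonist alone can lower the later response, perhaps by depleting or desensitizing responsive cells. Your matched control avoids crediting that drop to the bispecific, but in affected donors a working molecule may look inactive. The evidence is thin and agonists may differ, so measure this yourself. A pilot in other people cannot tell you which of your ten are affected.

1. Split each donor's cells into replicate cultures with vehicle (V), bryostatin alone (A), bryostatin plus control bispecific (C), and bryostatin plus active bispecific (T). Match total bispecific concentrations and keep antiretrovirals present throughout.
2. On day seven, purify CD4 cells. Re-stimulate equal viable numbers from all four arms for three days.
3. Calculate the RNA ratio A/V. Flag donors whose drop exceeds replicate variation, using a rule written before anyone examines T.
4. Confirm that C/A is near one. A departure suggests that CD3 engagement has target-independent effects.
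5. Calculate percentage reduction as 100 × (1 − T/C) from replicate medians, and compare T with C by a rank test. Check that C sits far enough above the quantification limit to reveal a fall.
6. Report all donors together and grouped by flag. A null result in a flagged donor is inconclusive about killing. Exclude nobody, because flags are not proven predictors of non-response.

Recruit extra donors if you can. If half cannot show an effect, your pooled mean log reduction will be roughly halved.

If cells run short, omit A and use C/V to approximate the agonist's effect. Both ratios then share C, so noise can exaggerate differences between the groups.

Finally, describe your outcome as inducible RNA. A decrease does not prove cell death, and proviruses first activated during re-stimulation can conceal real killing.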